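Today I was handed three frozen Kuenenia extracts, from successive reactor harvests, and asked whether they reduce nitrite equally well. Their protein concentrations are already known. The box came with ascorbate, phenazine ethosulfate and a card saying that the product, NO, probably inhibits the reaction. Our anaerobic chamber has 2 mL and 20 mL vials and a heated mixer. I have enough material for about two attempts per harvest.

The card makes me want both the big vials and the mixer, but those are separate decisions. Extra headspace raises activity. Shaking has been seen to do the opposite in this system, for reasons nobody has established, so I could underestimate all three extracts. With only a millimeter or so of liquid, diffusion should remove NO within minutes anyway.

I will therefore stand the 20 mL vials in the dark at 30 °C with mixing switched off. Each gets 0.3 mL containing 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 20 µg/mL protein, with 0.5 mM nitrite added last.

I also need patience. At roughly 50 µM per hour, a quick reading would barely show depletion. I will take hourly points for four hours, check linearity and subtract enzyme-free blanks. Dividing µM/s by 0.02 mg/mL gives me nkat/mg for each harvest.

The case against shaking rests on little evidence, so leftover extract can go into paired still and shaken reactions, with blanks for both. Only a clear gain would change my routine.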